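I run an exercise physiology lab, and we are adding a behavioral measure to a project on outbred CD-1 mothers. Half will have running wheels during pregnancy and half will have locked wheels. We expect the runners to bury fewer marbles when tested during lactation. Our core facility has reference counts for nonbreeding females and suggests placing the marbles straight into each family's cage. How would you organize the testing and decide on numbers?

The customary plan leaves families together and takes its baseline from ordinary females, but it risks control scores too low to decrease. C57BL/6J mothers with pups bury only around one of 20 marbles, at home or elsewhere. Evidence is sparse and may not carry over to CD-1 mice, so begin by testing untreated mothers with and without their litters.

Use one postpartum day and one litter size. For separation, house the pups somewhere warm and out of hearing for a constant period. Let the mother settle for 30 minutes on 5 cm of sawdust, add 20 marbles, and after 20 minutes count those at least two-thirds hidden.

If separation lifts the counts, test both wheel groups that way. Pick an expected decrease within the pilot gap and enroll 16 × (SD / decrease)² mothers per group for 80% power.

Do not take the effect size from nonbreeders either. Repeated low-dose citalopram, for example, can almost abolish burying in separated mothers yet leave nulliparous females unchanged. Measure general activity too, and label your outcome as burying while separated from pups.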